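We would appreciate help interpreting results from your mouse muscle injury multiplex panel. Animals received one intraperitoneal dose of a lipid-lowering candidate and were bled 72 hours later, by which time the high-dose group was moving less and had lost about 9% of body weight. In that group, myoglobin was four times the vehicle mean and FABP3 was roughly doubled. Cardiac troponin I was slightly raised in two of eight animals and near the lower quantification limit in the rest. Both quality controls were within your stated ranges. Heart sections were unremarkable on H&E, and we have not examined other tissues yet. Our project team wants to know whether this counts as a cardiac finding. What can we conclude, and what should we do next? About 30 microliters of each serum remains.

These results do not establish a cardiac finding, and skeletal muscle injury is the likelier explanation. Myoglobin and FABP3 occur in both tissues, and some lipid-lowering drugs cause myopathy. Dehydration or impaired kidney function could also raise both by slowing clearance.

Cardiac injury is not excluded, however. Troponin I can rise while mice still look well and clear by 72 hours, and routine sections can miss focal or subcellular damage. The two raised values could reflect a fading peak, imprecision near the quantification limit, or contamination if you bled by cardiac puncture. We would report "probable skeletal muscle injury, with equivocal troponin increases in two of eight animals at 72 hours."

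First, examine any retained quadriceps, gastrocnemius, soleus, diaphragm and kidney, and cut additional heart levels, especially from those two mice. This costs no serum.

Prioritize the remaining serum for skeletal troponin I, or CK if that is unavailable, followed by urea. Confirm volumes before thawing, as 30 microliters may not cover both. For the two suspect animals and a few controls, reserve enough to repeat cardiac troponin I with minimal dilution.

To settle the cardiac question, run a small study with vehicle controls, sampling at about 6, 24, 48 and 72 hours without cardiac puncture. The duration of a rise varies between laboratories and compounds, so you need this spread to check yours. Collect heart, muscle and kidney, saving some ventricle in glutaraldehyde for electron microscopy. Myocardial lesions or a dose-related troponin rise, even with normal H&E, would support a cardiac finding.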